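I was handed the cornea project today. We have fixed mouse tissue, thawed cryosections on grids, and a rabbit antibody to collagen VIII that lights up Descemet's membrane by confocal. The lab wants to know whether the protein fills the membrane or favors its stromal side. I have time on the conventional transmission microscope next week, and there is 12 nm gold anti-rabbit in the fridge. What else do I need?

I need a bridging antibody. Descemet's membrane is tightly cross-linked, and bulky gold may barely reach primaries that a fluorescent secondary finds easily. Plain IgG should get in more readily and offer the gold more binding sites.

So I will order unconjugated goat anti-rabbit and 12 nm gold anti-goat. After refixing and quenching, I will block in 2% IgG-free BSA, since goat serum would bind my gold. The primary goes on overnight at 4°C. At room temperature, I will then apply the bridge for two to three hours, starting at our fluorescent secondary's concentration, and the gold at 1:15 for two hours. I will wash after each layer and finish in 2% glutaraldehyde.

The evidence for this is qualitative and comes from another matrix protein, so the gold in the fridge goes on a comparison grid. I will count particles per micrometer of membrane and titrate against no-primary and no-bridge grids. The bridge adds up to roughly 10–15 nm of displacement, which I can afford when asking about opposite sides of such a thick membrane.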